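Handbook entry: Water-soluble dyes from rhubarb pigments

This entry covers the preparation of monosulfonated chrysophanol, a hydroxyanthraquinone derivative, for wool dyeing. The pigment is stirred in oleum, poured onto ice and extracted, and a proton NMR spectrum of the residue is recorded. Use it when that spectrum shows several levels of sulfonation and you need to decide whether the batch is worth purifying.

Rejecting the batch now could discard good material, because sulfonation can reverse after workup. The related pigment emodin sheds every extra group within about three hours, leaving one monosulfonic acid and no lasting disulfonated form.

1. Stir the unneutralized residue in acetonitrile/hexane at room temperature, since remaining acid and moisture may promote reversal.
2. Repeat the NMR with an internal standard after one and three hours, because this behavior is established only for emodin.
3. Sample every phase, since partitioning can mimic conversion.
4. Purify when polysulfonated signals vanish or level off, or sooner if chrysophanol starts forming, which indicates product loss.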